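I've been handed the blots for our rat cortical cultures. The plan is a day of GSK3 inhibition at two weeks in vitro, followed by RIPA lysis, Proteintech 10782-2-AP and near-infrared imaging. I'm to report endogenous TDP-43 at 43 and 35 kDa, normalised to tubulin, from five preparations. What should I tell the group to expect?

I notice that I'd be trusting a reagent on a processed form because it works on the familiar one. Recognition needn't carry over, and when it doesn't, something present gets recorded as missing. Sugar analysts meet this in zebrafish eggs, where a galactose attached to another galactose resists an enzyme sold to cut that very linkage. Ordinary controls digest perfectly, and the sugar is undercounted.

My reassuring control would be the 43 kDa band. In cultured human cells, this polyclonal can detect it yet miss the basal fragment, although the immunogen overlaps the fragment. The reason is unknown, and not every lab finds the same. For rat neurons I have only a suspicion, but I could end up reporting no effect. In neuroblastoma cells, the overlooked drop can exceed half.

So I'll start with Abcam ab57105, after confirming that it recognises rat protein. I'll run spare vehicle lysate against both antibodies on PVDF, using ab57105 at 1:1,000 overnight at 4°C, and inspect an overexposed view. TDP-43 knockdown should weaken a real fragment band. I'll promise no result until that band is strong enough to measure after losing more than half its signal.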